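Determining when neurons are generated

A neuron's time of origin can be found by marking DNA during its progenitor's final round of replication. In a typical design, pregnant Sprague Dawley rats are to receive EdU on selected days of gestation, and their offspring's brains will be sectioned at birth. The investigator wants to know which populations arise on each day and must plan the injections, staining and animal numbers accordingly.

The most consequential choice is the dose. BrdU is commonly given at about 50 mg/kg, but EdU in excess of 25 mg/kg results in smaller litters, probably because it is toxic. Untreated colony averages then overpredict the supply of pups. At 10 or 25 mg/kg, those averages remain a fair guide.

Give each dam 25 mg/kg in a single injection, which is 7.5 mg for a 300 g rat. Between embryonic days 12.5 and 17.5, this labels distinct populations according to the day and mostly maintains litter size at birth. Tolerance has yet to be established for other days, other strains, mice or repeated injections, as has the effect on postnatal survival. Such designs need a pilot.

Prepare the click reaction buffer fresh. Combine, in order, 0.1 M PBS, 5 mM CuSO4, 1 mM THPTA, 30 mM sodium ascorbate and 25 µM Cy3 azide, mixing after every addition. Check that the solution is transparent after adding the ascorbate. Complete any in situ hybridization first, then incubate permeabilized 50 µm floating sections in the buffer for 30 minutes at room temperature in darkness. Successful staining gives easily counted nuclei in positions appropriate to the day, with later injections marking more superficial cortical layers.

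Apply this procedure to the first two or three dams before ordering the rest. Compare their live births with untreated records, and stain one pup from every litter.

Where signal is weak even in regions generated on the injection day, refine detection before increasing the dose. Where labeling is strong but litters are small, try 10 mg/kg together with vehicle-injected controls, which help separate the effects of dose and handling. It is not known whether this produces more pups than 25 mg/kg, and its detectability has only anecdotal support, so verify countable labeling in the cells of interest. Where both litters and labeling are good, continue at 25 mg/kg throughout.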